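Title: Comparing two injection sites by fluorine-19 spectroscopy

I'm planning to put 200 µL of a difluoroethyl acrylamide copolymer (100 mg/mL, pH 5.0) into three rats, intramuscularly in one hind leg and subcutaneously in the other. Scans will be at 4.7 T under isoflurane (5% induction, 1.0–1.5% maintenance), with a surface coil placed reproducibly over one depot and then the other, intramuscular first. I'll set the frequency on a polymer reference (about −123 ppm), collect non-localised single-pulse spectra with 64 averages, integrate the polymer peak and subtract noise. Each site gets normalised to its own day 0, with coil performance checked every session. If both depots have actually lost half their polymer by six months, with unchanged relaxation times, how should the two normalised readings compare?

With relaxation and coil geometry unchanged, each integral is proportional to the fluorine remaining. The depots lie at different depths, but that sensitivity difference cancels when each is divided by its own day 0.

Isoflurane deserves a thought, since it contains fluorine and accumulates during the session, favouring the second scan. However, it resonates at roughly −80 to −87 ppm, over 35 ppm (about 7 kHz at 4.7 T) from your polymer, and so falls well outside the integration window. Any pickup from the opposite leg would also have halved, leaving the ratio intact.

Both readings should therefore be about 0.5, agreeing within measurement error.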